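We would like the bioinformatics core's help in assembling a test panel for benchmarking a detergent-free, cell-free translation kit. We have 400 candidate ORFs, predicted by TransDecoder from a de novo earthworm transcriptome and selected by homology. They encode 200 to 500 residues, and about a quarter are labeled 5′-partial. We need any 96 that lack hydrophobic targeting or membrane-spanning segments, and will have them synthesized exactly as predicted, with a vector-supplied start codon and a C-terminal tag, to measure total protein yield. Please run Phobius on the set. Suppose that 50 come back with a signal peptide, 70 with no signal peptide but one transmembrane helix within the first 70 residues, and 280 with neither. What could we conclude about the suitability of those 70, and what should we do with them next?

What would that result tell me? Taking the counts as hypothetical, each of the 70 has a stretch near its N-terminus hydrophobic enough to be called a membrane helix. The obvious reading is that they fail your criterion, but I should check whether anything rescues them.

Could the helix really be a signal peptide? Yes, because Phobius can confuse cleaved signals with uncleaved anchors. Both are hydrophobic segments you want to avoid, however, and either could promote aggregation in a detergent-free reaction.

Could truncation be misleading me? In a 5′-partial ORF, an apparently N-terminal helix may be internal to the native protein, and a misassigned start could similarly disguise a signal peptide. That limits what I can say about localization in the worm. But you will synthesize the ORFs exactly as predicted, so the segment will be in the product, and neither the start codon nor the tag removes it.

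Might some calls be false, or some of these proteins give good total yield anyway? Probably, but finding them would only matter if candidates were scarce or you needed a representative sample. You need any 96, and the remaining pool offers up to 280 − 96 = 184 spares.

Does "neither" guarantee that this pool is clean? Not quite, since as worded it could include proteins with helices beyond residue 70. The same Phobius output will settle that.

I would therefore set the 70 aside without further analysis, as unsuitable for this panel, and choose 96 from those of the 280 with no predicted signal peptide and no helix anywhere. I expect that to fill the panel comfortably, and I am highly confident in the exclusion even though individual predictions may be wrong.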